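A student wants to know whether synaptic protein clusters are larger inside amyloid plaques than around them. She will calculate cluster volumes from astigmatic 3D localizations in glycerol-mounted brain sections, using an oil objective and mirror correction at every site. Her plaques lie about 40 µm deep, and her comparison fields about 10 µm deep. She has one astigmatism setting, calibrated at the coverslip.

Question 1: What could bias her volumes?

Higher-order spherical aberration remains after correction and makes deeper spots rounder. Her calibration then compresses z, so plaque clusters seem smaller.

Question 2: Would recalibrating be enough?

No. Weaker ellipticity still means poorer axial precision, which also distorts volumes.

Question 3: What should she do?

She should increase astigmatism with depth. She simulates spots at each depth, removing only defocus and the corrected modes, and finds the amplitude that reproduces her coverslip curve of width difference against z. She applies that amplitude after correction.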